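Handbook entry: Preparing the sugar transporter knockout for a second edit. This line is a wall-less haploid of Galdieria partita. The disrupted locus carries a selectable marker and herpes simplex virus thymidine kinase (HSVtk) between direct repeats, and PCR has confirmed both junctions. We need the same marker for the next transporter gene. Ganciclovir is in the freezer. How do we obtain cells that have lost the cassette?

1. Check the genus, because HSVtk drugs transfer unreliably among Cyanidiophyceae. Ganciclovir barely inhibits marker-bearing *Cyanidiococcus*, which needs 5-fluoro-2′-deoxyuridine at 10 µg/mL instead. This line is *G. partita*, where ganciclovir works.
2. Withdraw the selection antibiotic so that recombinants can survive.
3. Apply ganciclovir as usual to kill cells retaining HSVtk. Include wild-type and untreated controls to show that killing depends on both cassette and drug.
4. Clone the survivors and confirm excision by PCR and restored antibiotic sensitivity, since HSVtk mutants can also survive.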